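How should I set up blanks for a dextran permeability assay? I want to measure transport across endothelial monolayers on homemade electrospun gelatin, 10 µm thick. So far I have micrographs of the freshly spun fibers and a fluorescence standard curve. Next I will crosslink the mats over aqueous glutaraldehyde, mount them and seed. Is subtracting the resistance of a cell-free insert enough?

Yes, use 1/P(cells) = 1/P(total) − 1/P(blank), where P is permeability, provided the membrane stays porous. Your micrographs precede the step that threatens this. The humid vapor can fuse gelatin into a film, even on a frame, leaving you subtracting two large, similar resistances.

Make the membranes on a temporary backing. Spin about 175 µm of polyvinylpyrrolidone (PVP) fibers, spin your gelatin onto them, and keep the stack desiccated. In a fume hood, enclose it over 25% glutaraldehyde for 90 minutes at room temperature. The PVP turns into a film. You might expect that to plug the pores, but it seems to take up the water while the gelatin fibers keep their diameter.

Clamp the stack dry with gelatin on the seeding side, then soak away the PVP. Quench in 2 M glycine for four hours, wash twice in buffered saline, and equilibrate in medium. Treat blanks identically.

How much the backing helps is unknown, so include bare gelatin initially and measure about 100 fibers before and after crosslinking.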